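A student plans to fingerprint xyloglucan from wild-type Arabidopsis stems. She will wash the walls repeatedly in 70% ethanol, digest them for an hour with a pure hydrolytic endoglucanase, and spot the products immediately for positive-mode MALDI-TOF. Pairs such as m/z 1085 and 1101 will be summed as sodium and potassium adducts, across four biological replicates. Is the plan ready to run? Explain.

Model answer: Each peak is identified by mass alone, which misleads when the sample holds a second species of nearly equal mass. Antibody Fab preparations, for example, can look pure on gels while containing inactive heavy-chain dimers of the same size.

The candidate here would be an oxidized sugar, whose sodium adduct overlaps the ordinary sugar's potassium adduct. Such sugars occur in the free pool of germinating xylosidase-deficient seeds, where summing inflates the unmodified form and negative-mode LC-MS/MS is needed to distinguish them.

This student, however, washes the free pool away. Her oligosaccharides are freshly cut from polymer by hydrolysis, which leaves ordinary reducing ends. Potassium is the reasonable assignment for 1101 in such a digest, so she should run the plan and sum the pairs as proposed.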